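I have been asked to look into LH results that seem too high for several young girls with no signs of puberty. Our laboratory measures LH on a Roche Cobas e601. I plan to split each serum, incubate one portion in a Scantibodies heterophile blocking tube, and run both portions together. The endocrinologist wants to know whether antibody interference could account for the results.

Could the tube itself mislead me? On the Beckman DxI 800 LH assay it does, falsely raising a sizeable minority of suspect children's sera, some by tenfold or more. But I am using the e601, where those same treated sera barely move. The ordinary before-and-after comparison therefore suits this job. A clear fall beyond assay imprecision will support interference, while an unchanged value won't exclude it, since no blocker catches every interfering antibody. I'll run the pairs as planned and send the endocrinologist both values with that interpretation.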